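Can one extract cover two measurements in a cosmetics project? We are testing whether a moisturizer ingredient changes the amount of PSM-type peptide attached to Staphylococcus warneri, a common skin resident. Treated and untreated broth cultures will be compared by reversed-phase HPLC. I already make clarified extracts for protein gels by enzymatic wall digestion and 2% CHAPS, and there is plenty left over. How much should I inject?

Use a separate wash of undigested cells for the HPLC. With S. aureus, lysis before CHAPS lowers PSM recovery, possibly because the peptides bind released proteins or lipids and are removed during clarification. If your ingredient changes cell composition, a difference between lysates might reflect recovery alone.

Collect cells from 5 ml, add 300 µl of 6 M guanidine hydrochloride, and vortex for 10 minutes. Centrifuge for 5 minutes at roughly 20,000g. Evaporate the liquid, extract with 1 ml of 40% acetonitrile, and spin. Evaporate 800 µl, dissolve in 300 µl of water, clarify, and inject 100 µl. That represents 1.33 ml of culture. Use matching standards, account for cell density, and measure the medium too, since peptide could simply have moved there.

Applying this to S. warneri is an extrapolation, so compare washed and lysed halves of a pellet under both treatments. Your leftover lysate makes a good breakage control on a gel, where an equivalent wash should show fewer bands. It should not be treated as total cell-associated peptide.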